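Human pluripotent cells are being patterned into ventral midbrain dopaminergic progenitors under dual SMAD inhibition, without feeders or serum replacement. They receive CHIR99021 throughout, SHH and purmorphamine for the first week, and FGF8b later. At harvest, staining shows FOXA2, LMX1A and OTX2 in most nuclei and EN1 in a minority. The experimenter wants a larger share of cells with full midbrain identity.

**Question 1. Which setting deserves attention besides WNT and FGF8, and why is it easily missed?**

The duration of purmorphamine deserves attention. Abundant FOXA2 invites the assumption that the cells' own SHH can take over. However, FOXA2, LMX1A and OTX2 become widespread before midbrain identity is complete. Continuing the agonist can markedly increase the EN1-positive fraction without moving those three percentages, so they cannot tell you when to stop. Adjusting FGF8 alone may leave EN1 low.

**Question 2. What schedule should the experimenter start from?**

On day 0, add 100 nM LDN193189, 10 µM SB431542 and about 0.8 µM CHIR to Neurobasal with B27. Titrate CHIR until OTX2 transcripts dip modestly without GBX2 induction. Supply 2 µM purmorphamine and 100 ng/mL SHH from day 1 until patterning ends, since a day 0 start can lower LMX1A or increase variability. Remove SB431542 on day 5. Add 100 ng/mL FGF8b from day 9 and raise CHIR to 7 µM from day 11, keeping both until harvest, ideally on day 16.

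**Question 3. How should the duration be decided for a particular line?**

Run early withdrawal beside continuous purmorphamine in at least three differentiations, with everything else identical, including harvest day. Count EN1/LMX1A double-positive cells and divide by all nuclei, because more transcript need not mean more positive cells. Choose the consistently higher schedule that preserves FOXA2 and OTX2. Exclude anterior hindbrain by confirming OTX2 co-expression and low GBX2 and KROX20. Then optimize harvest day and the CHIR boost separately, and check that matured TH-positive neurons retain EN1 and FOXA2.

This local test matters because the evidence is thin and the mechanism untested. The gain may differ without SHH protein, FGF8 or the boost, and may be small when EN1 is already high.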